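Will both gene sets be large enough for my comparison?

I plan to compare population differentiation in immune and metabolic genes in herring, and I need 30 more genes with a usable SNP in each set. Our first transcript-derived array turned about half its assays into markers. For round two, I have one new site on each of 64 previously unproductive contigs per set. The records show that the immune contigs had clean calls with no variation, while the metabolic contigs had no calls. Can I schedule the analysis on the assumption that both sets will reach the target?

Your immune set will probably fall short. Applying one yield to everything predicts 32 genes per set, but their histories matter.

The metabolic assays probably met local obstacles, such as introns. New sites clear of the old oligos should perform much like first attempts, giving 64 × 1/2, or about 32 genes. Even that leaves little margin.

The immune assays worked and contradicted the prediction. Whatever misled the alignment, whether faulty reads or a rare haplotype, may also have produced your replacement sites. Allow about two-thirds of the normal yield, giving 64 × 1/2 × 2/3, or about 21 genes.

To bring that expectation up to 30, add about 18 untried or previously failed immune contigs, or about 27 more monomorphic ones. Then add spares to both sets.

The discount is only roughly established, and it may not apply if you first screened few fish or a population far from the discovery sample. Before fixing your schedule, run a pilot and estimate assay success and polymorphism for each history, with binomial confidence intervals.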